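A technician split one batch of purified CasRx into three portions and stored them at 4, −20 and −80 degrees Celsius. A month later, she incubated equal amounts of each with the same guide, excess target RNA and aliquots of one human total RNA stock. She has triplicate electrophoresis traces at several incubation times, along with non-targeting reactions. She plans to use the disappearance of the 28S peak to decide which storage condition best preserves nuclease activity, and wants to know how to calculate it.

Begin with what shrinks the peak. Target binding activates Cas13d, which then cuts other RNA. Let E be the concentration of activated enzyme and k its efficiency against 28S rRNA. While E is steady and substrate is not saturating, the intact amount S follows dS/dt = −kES, so S(t) = S(0) × exp(−kEt).

A trace therefore reports the product kE. That causes trouble when different orthologs are ranked for damage to a cell's transcriptome, because k may differ between them and need not follow their activity against messenger RNA. An ortholog that spares rRNA can still disturb hundreds of genes. Such comparisons should rest on guide-dependent loss of an untargeted reporter.

Here, every tube contains CasRx from one batch, acting on the same RNA with the same guide. The factor k is shared, so differences in 28S loss reflect how much working enzyme survived storage. Her planned reading is sound, and the calculation follows directly.

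1. Integrate the intact 28S peak in each trace, loading equal reaction volumes. Use this area because an overall integrity number is not proportional to intact substrate.

2. At each time, calculate F as the targeting area divided by the matching non-targeting area. This cancels the starting amount and background decay, leaving F = exp(−kEt).

3. Plot −ln(F) against time and fit the early, straight portion. Its slope is kE. Leave out points where the peak has nearly vanished, since exhausted reactions all look alike.

4. Divide each slope by the slope for the −80 degree portion. Because k cancels, the result estimates relative active enzyme concentration. A short dilution series of that portion will show whether slope is proportional to enzyme under her conditions.

5. Compare the replicate slopes, for example by one-way ANOVA, and adopt the storage condition with the steepest. If the differences lie within replicate variation, she can choose on convenience.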